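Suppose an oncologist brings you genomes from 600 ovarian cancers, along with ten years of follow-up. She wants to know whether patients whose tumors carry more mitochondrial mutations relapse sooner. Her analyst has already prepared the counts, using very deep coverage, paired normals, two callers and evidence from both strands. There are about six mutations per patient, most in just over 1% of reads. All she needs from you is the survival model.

Before you fit anything, ask what those six are. That many calls hugging the cutoff could mean severalfold overcounting, and your model would be relating relapse to sequencing error. Depth only reduces sampling noise, and both callers see the same flawed reads. So plot the substitution types, by strand, at 1–2%, 2–3% and 3–5%, beside those above 5%. Does T>G climb? Does strand bias fade? Build her predictor from calls above 5%, adding lower bins only if each matches that reference. Workflows differ, so let her own plots decide. Then model relapse.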